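Any membrane biochemist would expect a protein with a lipid anchor to move into the detergent layer when an extract separates. I read that aggregated proteins partly stay in the water and look unanchored, probably because the lipid is tucked inside the clump. Unfolding them first sends nearly all into the detergent.

Then there are nanoparticles whose sparse ligands sit level with a thick polymer coating. Even a tight-binding protein in excess loads poorly, probably because adjacent chains get in its way, and shortening those chains improves loading. Both assays need a group to be exposed before they can register it.

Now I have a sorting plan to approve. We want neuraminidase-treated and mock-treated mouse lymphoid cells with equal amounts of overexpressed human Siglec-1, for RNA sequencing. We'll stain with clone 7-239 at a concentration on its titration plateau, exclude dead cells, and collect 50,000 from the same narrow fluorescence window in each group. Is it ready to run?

The plan equates brightness with amount across two different surface environments. Where one environment conceals more of the target, equal signals come from unequal quantities. Siglec-1 is my buried anchor or ligand, the cell's own sialic acids are the cover, and neuraminidase does what unfolding or a shorter coat does. Mock cells would need more receptor to reach the window, so our supposedly matched treated cells would carry less. The plateau is no comfort, since it doesn't prove that every receptor is labelled. Nor can I strip both groups without losing the experiment.

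I'll ask for a change of clone. Nanomolar binding doesn't protect 7-239 from masking, and its staining climbs after digestion without implying added receptor. Although 7D2 blocks ligand binding too, it happens to shift very little. We'll titrate 7D2 on both groups, check that their background-subtracted medians nearly agree before sorting, and set the common window on that stain alone.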